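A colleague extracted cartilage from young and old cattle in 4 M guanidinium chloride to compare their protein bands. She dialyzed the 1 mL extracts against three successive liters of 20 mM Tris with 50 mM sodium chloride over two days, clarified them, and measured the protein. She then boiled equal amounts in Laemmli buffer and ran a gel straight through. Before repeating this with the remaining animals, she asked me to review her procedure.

Her procedure is sound. Guanidinium causes trouble when it is still present at high concentration as the sample meets SDS, because it precipitates dodecyl sulfate and upsets stacking. Such samples can be matched at about 3 M and run at 80 V until precipitate forms and the dye enters the stacking gel, followed by a well flush and fresh running buffer.

Her extracts, however, were dialyzed. Each bath dilutes small solutes roughly a thousandfold at equilibrium, so three baths leave negligible guanidinium even if none equilibrates fully. Her samples are effectively in dilute Tris and sodium chloride, which suit SDS-PAGE. Pausing to flush would accomplish nothing, and adding guanidinium would create a problem she does not have.

She should process the remaining samples in the ordinary way.

1. Dialyze and clarify as before, then measure protein, since volumes change during dialysis.
2. Take equal amounts, around 20 µg per lane for Coomassie, and equalize the volumes with dialysis buffer.
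3. Add one volume of reducing 5× Laemmli buffer to four volumes of sample.
4. Heat at 95 °C for five minutes and spin briefly.
5. Load beside a molecular weight ladder, with both ages represented on each gel.
6. Run in Tris-glycine-SDS buffer at the usual voltage, without interruption, until the dye nears the bottom.
7. Stain, destain, and confirm that lanes have even widths and distinct bands before comparing them.

As with any clarified extract, the lanes represent the proteins that stayed soluble, so she should keep preparation identical across animals and trust differences that recur within an age group. Her first gel does not need to be redone.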